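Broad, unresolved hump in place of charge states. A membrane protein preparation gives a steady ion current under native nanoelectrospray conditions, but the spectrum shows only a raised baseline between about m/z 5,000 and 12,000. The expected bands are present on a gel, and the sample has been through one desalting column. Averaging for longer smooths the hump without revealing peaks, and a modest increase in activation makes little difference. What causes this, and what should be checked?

The likeliest cause is unresolved detergent, lipid and salt adducts. One desalting column leaves some salt and passes micelles along with the protein.

- Test activation first, raising it in 25 V steps to 200 V or beyond, since modest increases often fail to strip micelles. Emerging peaks indicate adducts.
- Spray a matched buffer blank. The same hump implicates detergent clusters.
- Exchange again, ideally by size exclusion, into 200 mM ammonium acetate with detergent at twice its critical micelle concentration. Avoid reconcentrating, and use a narrower emitter.
- If the hump persists, try C8E4 or LDAO, which strip more easily than DDM but can destabilise complexes.

Failing that, isolate and activate a narrow m/z window, and measure the denatured intact mass, because gels hide heterogeneity.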